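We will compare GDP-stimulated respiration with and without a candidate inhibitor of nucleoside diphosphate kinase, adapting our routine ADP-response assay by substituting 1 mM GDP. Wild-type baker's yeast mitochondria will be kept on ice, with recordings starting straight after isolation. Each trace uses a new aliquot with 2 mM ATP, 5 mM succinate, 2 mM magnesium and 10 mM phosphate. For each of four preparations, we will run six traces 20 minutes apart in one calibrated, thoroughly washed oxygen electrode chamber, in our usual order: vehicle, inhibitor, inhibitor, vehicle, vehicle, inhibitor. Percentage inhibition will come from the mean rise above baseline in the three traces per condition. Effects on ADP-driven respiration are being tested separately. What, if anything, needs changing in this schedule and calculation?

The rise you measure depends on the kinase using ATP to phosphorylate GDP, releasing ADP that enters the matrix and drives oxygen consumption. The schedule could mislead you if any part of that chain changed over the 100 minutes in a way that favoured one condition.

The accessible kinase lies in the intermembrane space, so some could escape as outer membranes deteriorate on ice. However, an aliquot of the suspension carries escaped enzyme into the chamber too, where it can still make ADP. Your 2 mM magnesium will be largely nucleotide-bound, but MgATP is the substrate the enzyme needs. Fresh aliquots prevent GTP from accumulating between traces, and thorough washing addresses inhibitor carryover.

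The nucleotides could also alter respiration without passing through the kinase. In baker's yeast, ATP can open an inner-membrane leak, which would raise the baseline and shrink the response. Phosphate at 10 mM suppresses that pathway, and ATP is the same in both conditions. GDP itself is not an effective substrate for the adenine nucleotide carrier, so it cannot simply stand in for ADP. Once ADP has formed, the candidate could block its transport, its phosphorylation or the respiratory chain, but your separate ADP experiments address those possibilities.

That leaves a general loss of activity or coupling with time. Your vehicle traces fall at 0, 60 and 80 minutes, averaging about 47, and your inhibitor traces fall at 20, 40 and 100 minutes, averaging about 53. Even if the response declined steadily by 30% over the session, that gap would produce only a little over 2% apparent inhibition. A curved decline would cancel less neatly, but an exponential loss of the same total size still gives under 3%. Your order has no protection, however, against a change that happens just once at the start. The opening aliquot is always a vehicle, and there is no other vehicle for an hour, so the calculation depends on that aliquot being typical. A well-behaved ADP assay does not establish this for a response that runs through the kinase.

Nothing in the biochemistry above would predict what happens, and the answer comes only from limited experimental evidence. The first GDP response after isolation tends to be roughly fivefold larger than subsequent ones, which settle at a lasting plateau. Loss of ADP bound to the kinase has been suggested as the cause but remains untested, and the pattern may not hold in every strain. If it holds in yours, the vehicle rises would total seven units against three for an inactive compound, giving about 57% false inhibition each time.

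Both the schedule and the calculation should therefore change. Record an untreated GDP trace first and decide now to keep it out of the comparison. Continue with vehicle until successive responses match within your usual repeatability, and only then begin the interleaved six. Use those plateau traces for percentage inhibition, and finish with one more vehicle to confirm that the level held.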